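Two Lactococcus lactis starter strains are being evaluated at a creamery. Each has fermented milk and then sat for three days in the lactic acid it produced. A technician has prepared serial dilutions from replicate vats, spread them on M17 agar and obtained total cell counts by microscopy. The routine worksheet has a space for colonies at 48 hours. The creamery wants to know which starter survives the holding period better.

Most people would fill in the 48-hour counts and pick the higher one.

**1. What could that choice miss?**

Cells injured by their own acid may form colonies days late, and related starters need not share the same delay. The apparent loser could contain more survivors. Lateness alone, however, says nothing certain about survival.

**2. What should the technician do instead?**

She should mark the colonies, retain all dilutions with blank plates, prevent drying and recount daily. She should allow five days or longer, until both strains pass two straight days without additions. Plates ending with 30–300 colonies give CFU/mL = colonies / (mL plated × fractional dilution). Dividing by the microscopic total per mL, with each chain counted as one unit, gives the culturable fraction to compare. Recovery time is recorded separately.

**3. Can the worksheet ever be trusted as written?**

Yes, it can if longer incubation adds nothing. The five-day guide is tentative and borrowed from another species, so she should compare each starter's 48-hour count with its final count to find out.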